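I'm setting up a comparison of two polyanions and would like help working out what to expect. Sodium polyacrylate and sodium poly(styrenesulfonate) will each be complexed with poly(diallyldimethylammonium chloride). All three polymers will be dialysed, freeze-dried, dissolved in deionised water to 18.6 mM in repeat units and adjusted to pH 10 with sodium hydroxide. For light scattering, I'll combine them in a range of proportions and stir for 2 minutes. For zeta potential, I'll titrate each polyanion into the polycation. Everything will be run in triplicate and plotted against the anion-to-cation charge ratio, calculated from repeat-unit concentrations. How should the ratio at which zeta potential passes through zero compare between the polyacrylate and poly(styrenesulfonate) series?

Zeta potential is derived from the electrophoretic mobility of whatever scatters light, which here means the complexes, since free chains scatter weakly. Early in the titration these carry excess polycation and are positive. They reverse sign once the added polyanion has consumed that excess and begins to coat them. Without complexation there would be only a weak, erratic signal, so a sharp reversal accompanied by strong turbidity is good evidence of neutralisation.

The first concern is whether a repeat unit represents one charge in both series. Sulfonate and quaternary ammonium groups are permanently charged, whereas polyacrylate is a weak polyacid, and half ionisation could move its crossing towards 2. However, its apparent pKa is roughly 6–7, so it is essentially fully charged at pH 10, and the adjustment reverses any protonation during dialysis. Carbon dioxide uptake would have to lower the pH to about 8 or below to matter, which is unlikely in a prompt titration, particularly as pairing with the polycation favours ionisation.

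The second concern is that the particle surface may not reflect the overall composition. Poly(styrenesulfonate) binds more tightly and forms kinetically trapped solids that can bury unpaired charges, while polyacrylate forms softer, more hydrated complexes. This can alter particle size, plateau potentials and the sharpness of reversal. With flexible, highly charged chains and little salt, however, pairing remains close to one-to-one, and the crossing should shift only modestly. Residual water in the freeze-dried solids could similarly shift the nominal ratio by roughly 10%.

Both series should therefore pass through zero at about the same anion-to-cation ratio, close to 1, with roughly 0.9–1.2 being unsurprising. Scattering should peak nearby, although settling may make readings there noisy. A small offset between the series would not by itself establish different binding stoichiometries.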